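Even after a hard spin, clear cell lysate contains DNA and RNA. In anisotropy assays, which detect binding through a probe's slower tumbling, these raise the signal without any target, probably through viscosity. More generally, when two things lift one reading, a sample rich in the irrelevant one looks rich in the other.

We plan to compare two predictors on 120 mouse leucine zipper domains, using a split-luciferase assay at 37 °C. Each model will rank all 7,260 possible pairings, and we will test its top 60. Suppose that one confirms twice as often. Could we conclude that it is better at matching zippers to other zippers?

The confirmation rate may also have two sources, since 7,260 includes 120 self-pairs.

| Lysate assay | Zipper comparison |
|---|---|
| Anisotropy | Confirmation rate |
| Target protein | Skill at finding partners |
| Nucleic acid content | Share of self-pairs |

Self-pairs are far more often positive in human two-hybrid maps. If that holds in this panel, a model could double its rate by choosing them, while matching almost no different zippers. The conclusion would be premature.

Unlike lysate background, homodimers are true binding, so a blank cannot correct for them. Count the self-pairs in each list, and test random pairs of both types to estimate their base rates. Report confirmations on and off the diagonal separately, with confidence intervals. If a model has few off-diagonal tests, mask the diagonal and test its new top 60. Claim better matching only if its lead survives there.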